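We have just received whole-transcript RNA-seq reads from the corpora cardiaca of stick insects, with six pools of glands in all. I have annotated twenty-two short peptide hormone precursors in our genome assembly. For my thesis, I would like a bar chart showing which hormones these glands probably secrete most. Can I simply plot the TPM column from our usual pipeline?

Plot coding-region coverage instead. A hormone gene may draw most of its reads from a lengthy 3′ untranslated stretch, giving a tall TPM bar for a scarcely made product. For each gene, total the aligned bases from start codon to stop codon and divide by coding length. Express that per million of the same quantity summed over all coding genes, and average your pools. Before trusting the tallest bars, view their read pileups and confirm that the hormone-encoding segment is covered. Support for this adjustment is still limited, so seek mass spectrometry confirmation.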